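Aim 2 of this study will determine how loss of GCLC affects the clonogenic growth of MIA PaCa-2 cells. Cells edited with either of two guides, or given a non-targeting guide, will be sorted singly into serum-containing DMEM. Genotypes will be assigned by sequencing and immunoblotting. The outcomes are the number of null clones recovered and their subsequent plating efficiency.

From sorting onward, all arms will receive fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Rescue will be scored as colonies at days 10 and 17, since glutathione alone permits four-day growth but almost no cloning. Ferroptosis inhibitors will not substitute, because these knockouts are expected to die chiefly by apoptosis, and glutathione ethyl ester cannot be presumed to replenish them. As reports conflict, we will withdraw supplements for 96 hours, compare Q-VD-OPh with vitamin E, and add ferroptosis protection if lipid peroxides rise and vitamin E rescues.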